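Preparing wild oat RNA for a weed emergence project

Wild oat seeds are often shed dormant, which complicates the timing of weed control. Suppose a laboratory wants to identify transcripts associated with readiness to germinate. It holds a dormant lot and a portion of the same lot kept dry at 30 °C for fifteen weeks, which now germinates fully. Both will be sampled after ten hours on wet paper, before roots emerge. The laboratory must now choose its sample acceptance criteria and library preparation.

These choices require a separate RNA Integrity Number (RIN) forecast for each lot. Full germination suggests that the stored seeds should yield equally intact RNA, but warm, dry afterripening can lower RIN, and the deficit can persist through early imbibition. Storage damage and the breakdown of stored transcripts are plausible, unproven causes.

As a first estimate, use afterripened RIN ≈ dormant RIN − 2. A dormant value of 8.5 thus predicts about 6.5, below the customary threshold of 7. This rule has a narrow basis in red rice, so measure the gap in wild oat by extracting a few replicates of both lots together.

If only the stored lot is consistently low, treat the gap as an effect of afterripening. Arrange acceptance of values near 6 and prepare every library by one method that tolerates them. Troubleshoot when dormant controls also decline, replicates scatter, or scores fall well below 6.

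Since RIN is then confounded with dormancy, using it as a covariate may remove the signal being sought. Add a second incubation, too cold for germination, to check whether expression differences accompany low RIN under both conditions.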